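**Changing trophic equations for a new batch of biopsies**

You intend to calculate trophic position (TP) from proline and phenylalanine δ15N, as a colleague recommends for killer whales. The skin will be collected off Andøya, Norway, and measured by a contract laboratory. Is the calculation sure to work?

No. TP = 1 + (Pro − Phe − 3.1)/4.5 gives plausible values in Norwegian skin, where the glutamic acid equation falls about two levels short, but results vary between laboratories. It can misrank species, and diet groups in killer whale teeth.

Check two known-diet groups from your population and tissue against one plus their diet-weighted prey TP. If modest differences go undetected, try clustering multi-amino-acid profiles, checked likewise, since threonine is an undependable fallback. Adopt the formula if level and order match, use it as a relative index if only order matches, and drop it if it misranks.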